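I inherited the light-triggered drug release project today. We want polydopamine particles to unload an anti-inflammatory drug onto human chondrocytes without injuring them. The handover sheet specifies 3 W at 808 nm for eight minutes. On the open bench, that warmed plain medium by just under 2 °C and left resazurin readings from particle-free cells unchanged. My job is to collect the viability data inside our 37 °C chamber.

My instinct is to calculate thermal dose at 39 °C and call it harmless, but bulk readings might understate what the cells experience. A warm start can cut tolerable power three- to fivefold, so I should assume 3 W injures them and anticipate 0.6–1 W. That estimate is thinly supported and may not transfer to chondrocytes.

I'll test particle-free cells in the chamber at 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W, comparing next-day resazurin and counts with unirradiated chamber wells. I'll stay below the first drop, requiring 90% viability over three runs.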